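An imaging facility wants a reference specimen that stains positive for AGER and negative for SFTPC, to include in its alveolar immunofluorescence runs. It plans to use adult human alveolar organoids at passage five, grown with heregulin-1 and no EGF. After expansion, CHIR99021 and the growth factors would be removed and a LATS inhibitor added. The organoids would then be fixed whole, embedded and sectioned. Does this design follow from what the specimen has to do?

The choice of medium can be derived from how each readout arises.

First, consider the staining. LATS inhibition induces the alveolar type 1 marker AGER with or without the Wnt activator and growth factors. When they are present, SFTPC-positive cells persist beside the AGER-positive ones. When they are withdrawn, type 1 markers are strong and SFTPC staining disappears.

Second, consider the cost. Withdrawal reduces growth, and it is the likeliest reason that the treated organoids also look vacuolated and unwell. They can be hard to separate into undamaged cells, too.

Third, ask when that cost matters. For a live suspension, the usable yield is:

cells per dome × fraction that is AGER-positive × fraction of those recovered alive and single.

Poor growth lowers the first term, and a damaging digestion lowers the last. That is why work on live single cells starts with the inhibitor in complete medium, followed by a monitored digestion and a count.

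Fourth, apply this to the facility. Its organoids are fixed whole, so the recovery term drops out entirely. Small organoids still provide sections, and more domes can be plated to provide more. What remains is the staining pattern, and complete medium would spoil it by leaving SFTPC-positive cells in a supposedly negative reference.

The procedure is then as follows.

1. Expand the organoids for 10 days, reserving some untreated domes.
2. Change the rest to medium without CHIR99021 and growth factors, and add the inhibitor.
3. Treat for about a week, feeding every 2–4 days.
4. Fix both sets intact, then embed and section them.
5. Stain both for AGER and SFTPC, using the untreated sections to confirm that the SFTPC antibody works.

The facility should make its reference by withdrawal plus inhibitor, as planned.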